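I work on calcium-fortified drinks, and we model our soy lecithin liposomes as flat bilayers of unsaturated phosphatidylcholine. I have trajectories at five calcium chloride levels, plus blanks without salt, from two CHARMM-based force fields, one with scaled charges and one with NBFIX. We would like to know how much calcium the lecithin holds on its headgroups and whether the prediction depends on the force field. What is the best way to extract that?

Most people would overlay calcium density profiles and integrate the interfacial peaks, but that lumps ions held by lipids together with hydrated ions at the same depth. NBFIX acts on the very contact that separates these groups. Two similar peaks can thus represent very different amounts of headgroup binding.

Measure who touches whom instead. Make one atom group containing all phosphate and ester carbonyl oxygens. For each force field, find where the calcium–oxygen radial distribution function reaches its first minimum, normally around 0.325 nm, and verify that the result is insensitive to nudging this threshold. Mark an ion as bound whenever its nearest oxygen in the group, including periodic images, lies inside it. Add up marked ions rather than ion–oxygen pairs, take the time average, and divide by the total lipids across both leaflets.

Pair each value with the concentration left in solution, c = 55.5 M × N(calcium)/N(water), evaluated in the slab most distant from the lecithin. You will get a five-point binding curve per model, to which you can add a measured phosphatidylcholine isotherm. The NBFIX curve will probably lie much lower than the other.

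Two checks make this trustworthy. Ions must come and go many times, as a flat average alone does not establish convergence. Also, the headgroup α and β C–H order parameters should shift with bound charge. Obtain them from S = ⟨3cos²θ − 1⟩/2, with θ between the bond and the bilayer normal, subtract your blanks, and compare with NMR at equal bulk concentration.

For a recipe enriched in phosphatidylserine, extend the group to its carboxylate oxygens and do not rely on the order parameter test. The evidence is mixed there, and NBFIX may bind as much or more, so run both models. If you also need total accumulation, including water-separated calcium, use the profiles or a surface excess.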